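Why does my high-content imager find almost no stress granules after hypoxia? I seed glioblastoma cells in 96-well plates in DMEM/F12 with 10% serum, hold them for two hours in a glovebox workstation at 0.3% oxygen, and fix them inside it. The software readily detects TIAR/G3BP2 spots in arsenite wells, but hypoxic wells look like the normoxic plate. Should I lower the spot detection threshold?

Change the medium before touching the threshold. DMEM/F12 carries around 0.5 mM sodium pyruvate, which can stop hypoxic granules forming even when arsenite works.

Wash both plates into pyruvate-free, high-glucose DMEM with glutamine and 10% serum an hour ahead. Remove half the volume just before exposure, then proceed as before. In a responsive glioblastoma line, most cells may turn positive.

This has not been established widely, so include wells with 1 mM pyruvate added back to the new medium. Losing the spots there would identify pyruvate as the cause.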